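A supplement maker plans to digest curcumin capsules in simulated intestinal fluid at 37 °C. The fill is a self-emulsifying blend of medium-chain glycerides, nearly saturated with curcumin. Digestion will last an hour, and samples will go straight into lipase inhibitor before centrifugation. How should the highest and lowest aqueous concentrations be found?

Digestion continuing in the sample tubes is the usual worry, but the inhibitor deals with that. The harder matter is that we want the extremes of a process that starts abruptly and then keeps changing. Early effects can fade as such a system adjusts, leaving little trace at the finish. In yeast, silenced DNA strongly resists a newly induced polymerase, yet leaks on long exposure, so late measurements understate the protection.

Here enzyme starts the process, and curcumin returning to the aqueous phase could conceal an early loss, making the minimum look too high.

With a lipophilic acidic drug, a similar blend can peak during dispersion, because fine droplets count as aqueous, then bottom out within minutes of digestion as drug enters dense oil and precipitate before partly returning. For curcumin this is only a suspicion. Run a pilot, sampling just before enzyme and at 5, 10, 15, 30 and 60 minutes. Thereafter take the pre-enzyme sample and one at the pilot's minimum, provisionally 5 minutes.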